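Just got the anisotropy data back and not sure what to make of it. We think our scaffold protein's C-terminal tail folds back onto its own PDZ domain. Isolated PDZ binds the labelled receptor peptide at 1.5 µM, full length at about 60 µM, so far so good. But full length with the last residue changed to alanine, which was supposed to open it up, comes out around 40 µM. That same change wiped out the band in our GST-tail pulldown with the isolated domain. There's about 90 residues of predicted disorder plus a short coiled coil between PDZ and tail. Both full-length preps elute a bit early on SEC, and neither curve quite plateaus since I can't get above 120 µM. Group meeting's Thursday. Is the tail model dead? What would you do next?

The model isn't dead, but the terminal residue probably isn't the whole story. If the tail alone caused your 40-fold inhibition, weakening it tenfold should bring the Kd to about 7 µM. Without plateaus, though, 40 and 60 µM are indistinguishable, and poor fits could hide a larger difference.

I'd consider these explanations, in this order:

- The coiled coil or linker obstructs the PDZ, possibly through oligomerization. Early elution fits that, but disorder alone also causes it. SEC-MALS at two or three concentrations will distinguish them. Follow up by disrupting the coiled coil or replacing the linker with Gly-Ser.
- The mutant tail still binds when tethered. A modest affinity loss can erase a pulldown band during washing, while upstream contacts and high local concentration keep the protein closed. Deleting the last eight to ten residues is the cleaner test.
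- The full-length curves are misleading. A partly inactive prep weakens apparent binding, while viscosity or nonspecific sticking at 120 µM can raise anisotropy. Check that unlabelled peptide competes the signal away and that an unrelated labelled peptide stays flat.

Before Thursday, run those peptide controls and SEC-MALS if you can. Refit both curves with a shared upper plateau, but don't borrow it from the isolated PDZ, which tumbles faster. Report lower limits if the fits remain unconstrained.

Next I'd make the tail deletion, plus truncations ending just before and just after the coiled coil. If deleting the tail restores roughly 1.5 µM binding, your model stands. Otherwise, the truncations should locate the inhibitory region, with HDX-MS as a fallback. Also compete wild-type and mutant tail peptides against the probe on isolated PDZ to measure what the alanine really costs. Order them with free carboxyl ends, since amidation usually cripples PDZ binding.

At group meeting, I'd say that full length binds much more weakly, the point mutation doesn't measurably relieve that, and the deletion will test whether the tail is responsible.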